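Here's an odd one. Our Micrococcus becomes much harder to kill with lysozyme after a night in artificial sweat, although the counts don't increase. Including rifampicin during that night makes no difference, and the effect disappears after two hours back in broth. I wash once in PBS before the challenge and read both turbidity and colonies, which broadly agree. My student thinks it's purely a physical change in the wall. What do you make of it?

Your student may well be right that the wall is responsible, but the evidence doesn't yet make it purely physical. Rifampicin only argues against a need for new transcription, assuming it works in sweat. Existing enzymes can still thicken, cross-link or O-acetylate peptidoglycan, and two hours in broth could either rebuild the wall or simply remove something bound to it.

My best bet is a starvation effect, with non-growing cells ending up with a less digestible wall and lower autolysin activity. Next is carryover or surface binding of sweat components. Lysozyme is sensitive to ionic strength and divalent cations, and one wash may not remove adsorbed material. Third is clumping, which shelters cells and distorts both turbidity and colony counts, so check under phase contrast and disperse before the challenge if necessary.

The most informative experiment is to put live and heat-killed broth cells into sweat overnight, comparing each with its own unexposed control by turbidity. If dead cells gain protection, a passive change is sufficient. If only live cells do, cellular activity is probably needed. Alongside, include five minutes in sweat, a night in carbon-free buffer at matching pH and salinity, and a night in sweat at 4 °C. Immediate protection suggests binding or carryover, while protection in plain buffer points to starvation or salt and acid adaptation.

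Then split the protected cells between your usual wash, three washes, and a wash with 0.5 M NaCl or 1 mM EDTA, finishing all in the same assay buffer. If washing restores sensitivity, omit sweat ingredients one at a time to find the culprit. Match starting densities and compare initial lysis rates at several lysozyme concentrations. Also confirm that rifampicin exposed to sweat overnight still inhibits fresh cells. That only shows the drug survives, and a dose that works in broth may not fully inhibit non-growing cells in sweat. Before ruling out gene expression, check that it blocks labelled uridine incorporation or induction of a transcript in the sweat itself, and try chloramphenicol as an independent block.

If protection survives washing, test purified walls. Resistance that disappears after mild alkali treatment suggests O-acetylation, and resistance that persists warrants muropeptide analysis. Fully sensitive walls would send me back to surface material or autolysins.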